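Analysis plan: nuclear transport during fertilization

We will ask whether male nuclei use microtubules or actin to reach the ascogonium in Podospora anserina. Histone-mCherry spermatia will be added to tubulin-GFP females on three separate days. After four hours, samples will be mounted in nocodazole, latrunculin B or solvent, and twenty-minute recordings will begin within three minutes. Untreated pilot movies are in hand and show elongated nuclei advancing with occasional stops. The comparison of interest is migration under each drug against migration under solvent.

Dose selection will precede all scoring. We expect to require about 350 µM nocodazole, because Podospora bundles can withstand acute exposure to 175 µM. At the customary yeast dose of 50 µM, transport on remaining bundles could be misread as independence from microtubules. Support for these figures is limited and laboratories differ, so we will verify them.

1. Trichogynes will be imaged three minutes after mounting in 30, 45, 90, 175 and 350 µM. The lowest concentration that clears bundles will be adopted.
2. Fresh, crystal-free dilutions will come from a 33 mM stock. DMSO percentage equals 100 × final concentration ÷ stock concentration, or about 1.1% at the top dose, and will be equal across groups.
3. Continued movement in a cell with remaining bundles or unreadable GFP will be classed as inconclusive.
4. Outcomes will be the proportion of nuclei migrating, leading-edge speed and maximum nuclear length. Entire recordings will be used so that septal pauses do not count as arrest.
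5. Washout will address toxicity, and 25 µM latrunculin B will test actin separately.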